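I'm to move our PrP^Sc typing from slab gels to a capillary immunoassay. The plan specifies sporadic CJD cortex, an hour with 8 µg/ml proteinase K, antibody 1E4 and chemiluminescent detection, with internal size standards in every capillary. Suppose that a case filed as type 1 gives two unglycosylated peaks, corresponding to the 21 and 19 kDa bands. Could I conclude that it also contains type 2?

The obvious worry is drift between capillaries, but the internal standards correct for that.

What bothers me more is that I'd be naming a molecule solely by where it runs. A size axis lumps together everything of that size, and habit supplies the label. Spectroscopists meet this in mouse lumbar cord, where the peak they would call myo-inositol in brain is probably mostly glycine, which resonates at almost the same frequency.

My habitual label is type 2, so what else runs at 19 kDa? On blots probed with 1E4 after 5–10 µg/ml enzyme, type 1 itself can, and so can protease-sensitive abnormal PrP. I wouldn't have guessed that less digestion could give a smaller band. The antibody may favor a short fragment that more enzyme destroys, but that's unproven and the evidence is slim. I can only suspect it in capillaries, though the digest and antibody would be the same. I'd risk calling a pure case mixed.

So that trace would establish no type, let alone two. I'll digest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, with type 1, type 2 and non-CJD controls, and also blot them with 3F4. I'll read only above 25 µg/ml, where all three controls come out right. If the smaller peak yields to the larger, that supports type 1. I'll suspect a mixture only if both persist.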